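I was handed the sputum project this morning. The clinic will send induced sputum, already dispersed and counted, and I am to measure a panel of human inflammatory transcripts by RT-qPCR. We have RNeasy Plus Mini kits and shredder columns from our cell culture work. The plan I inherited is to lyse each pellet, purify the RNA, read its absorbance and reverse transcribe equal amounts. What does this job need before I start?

These pellets hold bacteria too. They probably survive lysis buffer and shredding, so their DNA escapes the gDNA eliminator column. That would inflate my absorbance readings and leave my reactions short of RNA. Repeated DNase digestion would degrade it, so I must break the bacteria first.

I'll vortex about one million cells in Buffer RLT Plus with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes, spin at 12,000 × g for 1 minute, and load the supernatant onto the eliminator column, skipping DNase. Evidence is limited, so I'll check untranscribed RNA by universal bacterial PCR.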